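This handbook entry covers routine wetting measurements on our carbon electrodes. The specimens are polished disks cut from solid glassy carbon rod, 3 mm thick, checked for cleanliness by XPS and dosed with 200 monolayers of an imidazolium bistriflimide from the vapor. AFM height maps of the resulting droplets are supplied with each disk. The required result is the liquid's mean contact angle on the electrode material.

Ionic liquids can lift thin evaporated carbon and expose its support. These disks are carbon throughout, so that concern does not apply and the supplied maps can be analyzed directly.

1. Level each map against the surrounding surface, because tilt distorts heights.
2. Select round, isolated droplets away from scratches, which pin their edges.
3. Fit spherical caps and calculate θ = 2 arctan(H/a) from height H and base radius a, since gravity is negligible here.
4. Report the mean, spread, and roughness, because polishing affects wetting.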